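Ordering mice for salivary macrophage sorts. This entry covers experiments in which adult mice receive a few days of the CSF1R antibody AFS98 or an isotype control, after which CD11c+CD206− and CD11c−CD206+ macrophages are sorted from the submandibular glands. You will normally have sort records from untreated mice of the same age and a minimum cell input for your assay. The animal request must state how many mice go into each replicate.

1. Budget for keeping only 5–20% of each subset. CD11c+ cells drop sharply, while CD206+ results range from relative sparing to heavy loss between labs, for untested reasons.
2. Pilot your exact regimen against isotype, counting each subset per gland. Needing CSF1R for development does not guarantee equal depletion, and totals hide the rarer cells.
3. Stain sections for IBA1 and CD163 before claiming selectivity, because poor extraction mimics loss.
4. For each subset, divide required cells times a safety factor by treated yield per mouse. Round up and use the larger answer, since either subset can be limiting.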